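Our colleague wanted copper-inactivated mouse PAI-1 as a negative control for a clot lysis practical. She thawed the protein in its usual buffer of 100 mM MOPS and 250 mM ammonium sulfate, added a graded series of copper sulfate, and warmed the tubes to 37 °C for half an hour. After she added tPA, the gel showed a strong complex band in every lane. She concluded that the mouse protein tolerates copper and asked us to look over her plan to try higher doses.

She should lower the salt before raising the dose. Ammonium sulfate preserves active PAI-1 but can also hide its copper sensitivity. Expect half-inactivation in 30 minutes near 150 µM copper at 100 mM salt, but above 1000 µM at 250 mM. She should keep the stock cold, then mix two volumes with three volumes of pH-corrected copper in 17 mM MOPS just before warming. Those figures may not transfer to her mouse protein, so she should titrate at both salt levels, dividing each complex band by its matching incubated copper-free control.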